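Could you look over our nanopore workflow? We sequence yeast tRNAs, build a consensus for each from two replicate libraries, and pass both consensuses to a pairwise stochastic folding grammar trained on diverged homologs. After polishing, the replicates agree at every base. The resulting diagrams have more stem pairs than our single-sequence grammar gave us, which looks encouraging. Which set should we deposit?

Deposit the single-sequence folds. Your replicates supply the same sequence twice, and a grammar trained on diverged relatives can mistake that perfect agreement for evidence of pairing. The fuller diagrams probably recover no more true pairs, while the share of predictions that are right may drop by as much as ten points or so.

This behavior has had little testing across models, so score both sets against trusted cloverleaves. Calculate correct/reference pairs and correct/predicted pairs separately. If the first holds steady while the second falls, your pairwise runs are overcalling.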